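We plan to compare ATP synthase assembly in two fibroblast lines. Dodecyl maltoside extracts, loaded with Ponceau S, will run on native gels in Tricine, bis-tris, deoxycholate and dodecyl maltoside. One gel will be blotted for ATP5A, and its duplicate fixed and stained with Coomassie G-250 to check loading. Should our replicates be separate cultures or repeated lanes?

Replication helps only if processing preserves what you count, since a step that dislodges fragile parts can bias every repeat. Cone counts in fish retinas, for example, can read low after RNA hybridization, probably because the treatment removes cells.

Coomassie caught my eye because it can pull F1 off Fo and make assembly look poor. To do so, however, it must meet the enzyme before or during separation. Yours touches only a fixed duplicate, and your measurement comes from a high-resolution clear-native gel, the appropriate method.

Go ahead, using at least three independent cultures per line, with both lines on each gel. Calculate holoenzyme over total ATP5A signal, and treat each culture as one observation.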